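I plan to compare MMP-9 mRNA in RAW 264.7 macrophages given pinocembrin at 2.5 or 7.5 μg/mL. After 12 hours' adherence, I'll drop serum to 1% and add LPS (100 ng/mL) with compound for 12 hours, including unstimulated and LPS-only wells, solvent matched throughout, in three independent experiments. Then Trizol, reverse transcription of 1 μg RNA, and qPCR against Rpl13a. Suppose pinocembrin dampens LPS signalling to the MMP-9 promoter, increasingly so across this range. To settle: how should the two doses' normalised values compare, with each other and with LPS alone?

Your doses work out to about 10 and 29 µM pinocembrin, so the first thing to consider is whether the higher one could injure the cells and mimic inhibition. With only 1% serum, more compound will be unbound than in full medium. Even so, these are modest concentrations for this flavanone, the exposure lasts only 12 hours, and marked toxicity would generally be expected at considerably higher levels.

Your measurement also protects against simple cell loss. You reverse-transcribe the same amount of RNA and normalise to Rpl13a, so having fewer cells would not itself lower the result. Injury would have to reduce MMP-9 relative to Rpl13a in the surviving cells, which would take substantial stress and is unlikely here. Similar RNA yields and raw Rpl13a Ct values, with a parallel viability reading, would document that. Solvent and serum reduction are shared across the wells, so they should not alter the ordering.

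You should see the highest normalised MMP-9 with LPS alone, a lower value with 2.5 µg/mL, and the lowest of the three with 7.5 µg/mL. Twelve hours allows MMP-9 mRNA to accumulate, and because the compound is present from the start, weaker promoter activation should appear as less transcript. With LPS alone set to 1, both doses should fall below 1, with the larger ΔCt at the higher dose. Both will probably remain above unstimulated cells, and tripling the dose need not triple the inhibition.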